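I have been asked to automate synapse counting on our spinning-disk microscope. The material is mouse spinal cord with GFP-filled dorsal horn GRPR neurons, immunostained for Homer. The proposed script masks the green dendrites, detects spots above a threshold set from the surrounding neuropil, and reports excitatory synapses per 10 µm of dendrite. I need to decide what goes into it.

A spot appears in these images only when a synapse binds enough antibody. On GRPR neurons, many excitatory synapses show little or no Homer, despite normal Homer1 mRNA and bright puncta next door. My threshold would look excellent in the neuropil and undercount inside the mask. Lowering it would admit noise without recovering unstained sites.

So I need new tissue before I need code. I will co-inject GRPR-Cre mice with AAV9-hSyn-flex-PSD95-tagRFP and AAV8-CAG-flex-GFP, at about 5 × 10⁹ and 2.6 × 10⁸ genome copies per 300 nl, and perfuse around day 18. The script will accept only dendrites carrying both labels, count red puncta in their spines and shafts, and divide by length.

I will check by eye that most spines hold a punctum, and keep Homer in a few sections to measure its shortfall. Extra PSD95 can change synapses and may not mark them all, so I also want fill-only spine densities and evidence that the puncta face glutamatergic boutons.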